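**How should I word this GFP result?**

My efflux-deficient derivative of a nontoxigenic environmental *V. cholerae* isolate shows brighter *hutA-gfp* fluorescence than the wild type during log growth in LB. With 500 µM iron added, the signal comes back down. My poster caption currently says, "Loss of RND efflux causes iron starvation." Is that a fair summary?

Your data leave iron status undetermined. Efflux loss activates the envelope stress regulator CpxR, which induces *hutA* and is the leading explanation here. Your rescue cannot exclude it, because added iron, like blocking siderophore synthesis, also switches Cpx off.

Compare *irgA*, *tonB1* and *vibF* alongside *hutA* in both strains, then repeat with *cpxR* deleted from each. Starvation predicts several elevated Fur targets even without CpxR. A solitary *hutA* increase that vanishes with the deletion indicates Cpx. For now, write, "Loss of RND efflux increases *hutA* expression in LB."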